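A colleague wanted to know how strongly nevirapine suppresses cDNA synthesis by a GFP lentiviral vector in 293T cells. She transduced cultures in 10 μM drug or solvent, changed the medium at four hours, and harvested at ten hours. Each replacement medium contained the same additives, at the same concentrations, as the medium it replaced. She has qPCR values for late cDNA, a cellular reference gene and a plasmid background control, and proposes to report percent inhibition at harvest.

Most people would start by dividing treated by untreated copies per cell, and that is right here. A medium change complicates matters when it is meant to end a drug block. Synthesis can stay suppressed for hours after high-dose nevirapine is removed, so the restart has to be measured. Her treated cultures received fresh drug, however, and nothing in her calculation assumes a restart. She should subtract plasmid background, normalize to the cellular gene, and report 100 × (1 − treated/untreated), with the variation between replicates.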